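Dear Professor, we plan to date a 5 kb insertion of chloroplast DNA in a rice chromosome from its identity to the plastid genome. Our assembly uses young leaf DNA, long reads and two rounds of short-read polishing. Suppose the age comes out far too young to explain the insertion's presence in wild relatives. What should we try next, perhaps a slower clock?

Before changing the clock, consider that you are measuring the distance between two sequences that shared a read pool, one vastly outnumbering the other. An assembler or polisher may then correct the minority towards the majority. Leaves are rich in plastid DNA, so your insertion could lose its accumulated differences, and a slower rate would merely hide the error.

For rice this is only a suspicion. In pigs, though, old mitochondrial insertions can rise from about 90% to 98% identity, probably through such overwriting, and seem roughly fivefold too young despite correct placement.

Use the flanks to extract the same locus from independent rice assemblies and the wild relatives. Align each to the same plastid genome and compare identities, since presence alone won't validate the bases. If yours is several points above the others, reconstruct it from flank-anchored raw long reads and date that version. If they all agree, turn to the clock or to introgression.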